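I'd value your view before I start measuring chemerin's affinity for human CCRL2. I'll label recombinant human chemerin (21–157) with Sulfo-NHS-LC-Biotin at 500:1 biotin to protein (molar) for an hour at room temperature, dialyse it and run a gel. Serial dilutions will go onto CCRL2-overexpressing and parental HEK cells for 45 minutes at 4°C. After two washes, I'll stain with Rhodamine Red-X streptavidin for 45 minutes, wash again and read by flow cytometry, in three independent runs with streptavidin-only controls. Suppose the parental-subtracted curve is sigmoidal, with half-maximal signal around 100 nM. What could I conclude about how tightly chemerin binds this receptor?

You could conclude that your biotinylated preparation binds CCRL2 with a half-maximal signal near 100 nM in this assay, but you couldn't take that as the affinity of native chemerin, which may bind much more tightly.

What gives me pause is the labelling ratio. One or two biotins per molecule might be harmless, but chemerin has only roughly a dozen amino groups, so 500:1 supplies about forty reagent molecules for each. Even allowing for hydrolysis, I'd expect most accessible lysines and the amino terminus to be modified. Each loses its positive charge and gains a bulky arm, and on a small, basic protein the binding surface is unlikely to escape. That could weaken every molecule or leave only a small fraction active, and either would shift the curve to the right while keeping it sigmoidal.

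Would your controls reveal this? Parental subtraction supports receptor dependence, streptavidin alone measures background, and the gel shows that the protein is intact. None compares labelled with native binding, and three runs would reproduce the same bias.

I'd relabel at roughly 3:1 to 5:1, or attach a single biotin at a defined site. Then hold that tracer below its half-maximal concentration, check that binding has levelled off with time, and compete it with unlabelled chemerin. The resulting inhibition constant is the estimate you want.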